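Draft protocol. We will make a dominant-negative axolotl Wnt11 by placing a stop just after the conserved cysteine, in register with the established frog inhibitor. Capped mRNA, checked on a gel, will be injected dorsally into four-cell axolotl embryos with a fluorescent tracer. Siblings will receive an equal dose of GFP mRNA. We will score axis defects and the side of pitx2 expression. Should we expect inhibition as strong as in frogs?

Comments. Injection damage is the usual concern, but the GFP siblings will reveal it.

Less secure is the use of one protein's boundary for its relative. An alignment identifies corresponding residues without showing whether the shortened chains will accumulate or work equally well. Neighbouring cuts can differ sharply, probably through stability. If the frog position suits the axolotl protein badly, you will see mild defects and may underrate Wnt11's role. For axolotl this is only a suspicion, so the strength can't be forecast.

The best endpoint need not transfer between orthologs, even with a native ending and the cysteine intact. In frog embryos, stopping 12 residues earlier strengthens human WNT11 but weakens frog Wnt11b. Please amend the draft as follows.

1. Build the aligned truncation, one about 12 residues shorter, and other neighbours if affordable, without added terminal residues.
2. Inject equal doses into siblings, including full-length ligand and the frog inhibitor.
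3. Blot for a shared epitope, normalise to loading, and compare with full-length ligand.
4. Score pitx2 as left, right, bilateral or absent. In frogs, excess ligand mainly gives bilateral expression, while inhibition increases absence.
5. If your references reproduce that distinction, choose an abundant truncation that increases absence.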